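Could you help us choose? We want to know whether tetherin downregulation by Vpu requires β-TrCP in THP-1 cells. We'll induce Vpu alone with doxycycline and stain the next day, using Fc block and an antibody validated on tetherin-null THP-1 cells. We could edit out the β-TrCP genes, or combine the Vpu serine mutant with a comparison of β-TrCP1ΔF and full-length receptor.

Nonspecific staining is the usual fear with monocytes, but your block and validated antibody cover that.

Your second route, though, interrupts one contact from two sides. Anything else relying on that patch of protein can be lost both times, making agreement look more informative than it is. Mutating Vpu's serines and capping them with ΔF could thus persuade you that the ligase is essential when you have shown only that the motif is, however harmless the full-length receptor proves.

I would edit. Results vary between laboratories, so your line needs its own test, and siRNA is a doubtful shortcut because activity can outlast knockdown without being ligase-independent. Remove both paralogs, and prepare a β-TrCP2 add-back. In these and the parental cells, measure induced over uninduced tetherin staining for both wild-type and mutant Vpu. If wild type still beats the mutant after knockout, that supports a ligase-independent role for the motif. If its advantage disappears and add-back recovers it, that activity needs the ligase.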